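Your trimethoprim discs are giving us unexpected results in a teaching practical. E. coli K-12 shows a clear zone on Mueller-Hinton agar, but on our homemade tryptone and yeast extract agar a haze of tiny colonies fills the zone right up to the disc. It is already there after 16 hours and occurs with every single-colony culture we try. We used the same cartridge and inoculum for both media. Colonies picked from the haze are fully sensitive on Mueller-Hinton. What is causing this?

The likely cause is thymidine in your medium, mainly from the yeast extract. Trimethoprim blocks the folate metabolism needed to make thymidylate, but E. coli can salvage thymidine and keep growing slowly. Mueller-Hinton contains very little, so your haze consists of ordinary sensitive cells, and the discs are fine.

Use Mueller-Hinton for the practical, or M9 glucose with any supplements your strain needs. To keep your own recipe, try adding 5% lysed horse blood after cooling to 50 °C, since its thymidine phosphorylase breaks thymidine down. Trial a plate first, as E. coli may still use some of the released thymine.

To confirm, compare Mueller-Hinton with and without about 20 µg/mL thymidine. The haze should appear overnight on the supplemented plate, which also makes a good class demonstration.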